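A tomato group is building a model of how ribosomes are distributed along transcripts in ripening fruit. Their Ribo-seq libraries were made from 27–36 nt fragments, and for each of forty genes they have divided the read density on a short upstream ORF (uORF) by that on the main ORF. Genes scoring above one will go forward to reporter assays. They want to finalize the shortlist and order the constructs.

A shortlist drawn now could omit deserving genes. Ribosomes with vacant A-sites protect about 21–25 nt, even with cycloheximide, so these libraries retain only each region's long-footprint fraction, f. Observed density is therefore proportional to true density × f. Ignoring disomes, division gives:

true score = observed score × f(main ORF) ÷ f(uORF).

Short footprints can concentrate near start codons, so short uORFs probably score too low, though perhaps only slightly. This is untested directly, and labs' results vary. Sequence 20–38 nt fragments, measure both fractions per gene, and rescore before ordering.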